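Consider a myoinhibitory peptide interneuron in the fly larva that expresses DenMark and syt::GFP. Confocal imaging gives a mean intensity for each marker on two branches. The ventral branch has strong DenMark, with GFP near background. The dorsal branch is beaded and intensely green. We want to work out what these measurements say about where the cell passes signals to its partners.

Begin with what generates the fluorescence. Ignoring transport and surface label, a branch with D dense-core vesicles and C clear vesicles gives a background-subtracted signal of roughly S = aD + bC, where a and b are the signals per vesicle.

Classical synaptic output depends on C. In a peptidergic cell, however, b may be tiny, leaving S ≈ aD. A dark ventral branch then implies few peptide vesicles and says little about C. The bright dorsal branch cannot calibrate b, because aD alone could explain its brightness.

We therefore need two more measurements in traced single cells. Peptide immunostaining locates D, and nsyb::GFP appears to report C better. DenMark with nsyb::GFP but no peptide suggests both input and synaptic output. DenMark with neither vesicle reporter nor peptide suggests input. With S alone, output remains unresolved.

These reporter preferences are inferred from one cell class, so test the assignment by serial-section immunogold electron microscopy. Look for clustered clear vesicles or a dense bar facing a postsynaptic thickening. Since peptide labeling also depends on D, expect it to miss many ventral profiles.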